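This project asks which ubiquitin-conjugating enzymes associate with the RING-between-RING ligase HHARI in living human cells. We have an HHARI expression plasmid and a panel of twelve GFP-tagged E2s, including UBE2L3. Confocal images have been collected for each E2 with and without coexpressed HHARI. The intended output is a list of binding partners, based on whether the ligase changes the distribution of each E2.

The GFP images will not be used to exclude candidates. E2 contacts are brief, so a true partner can remain diffuse. We will instead make both proteins multivalent. The same principle lets catalytically dead Parkin, when tagged with dimeric GST or oligomeric Ash, accumulate on phospho-ubiquitin at depolarized mitochondria without the ubiquitination feedback it otherwise needs.

1. We will fuse HHARI to Ash and change its catalytic cysteine to alanine, blocking ubiquitin transfer. Each E2 will be fused to tetrameric Azami-Green. This pairing is the decisive change, because many simultaneous weak contacts can hold the proteins in bright foci.
2. Each E2 will retain its own catalytic cysteine, since loaded ubiquitin stabilizes binding. Any transmembrane anchor will be removed to avoid distorting organelles.
3. Every E2 fusion will be imaged with and without Ash-HHARI, because some fusions are nuclear or punctate on their own. Depolarization and mitochondrial overlap are suited to Parkin, so here we will measure foci wherever they form.
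4. For each cell, we will divide green intensity within foci by total green intensity, after background subtraction and with a fixed threshold. We will score over 100 cells per condition in each of three experiments.
5. Ash-HHARI will also be paired with Azami-Green alone and with the binding-defective UBE2L3 F63R fusion. A hit must reproducibly exceed both controls and its own baseline.
6. Hits will be tested in ubiquitination reactions with an activated, catalytically intact form of HHARI across tenfold enzyme dilutions, after we verify that each E2 loads ubiquitin.

Foci will be reported as evidence of binding only. HHARI binds E2 while autoinhibited, and a bound E2 may support little ubiquitination. Because the assay relies on overexpressed, clustered proteins, it will not establish normal binding kinetics.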